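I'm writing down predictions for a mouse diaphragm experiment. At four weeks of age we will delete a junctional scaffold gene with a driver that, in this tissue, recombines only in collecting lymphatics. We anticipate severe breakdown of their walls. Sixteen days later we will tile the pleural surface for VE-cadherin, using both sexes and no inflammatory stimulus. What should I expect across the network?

Think about what feeds into the vessels you are breaking. A map of gene loss tells you where injury starts, but anything that needs the injured part to carry its fluid away may change too.

Your diaphragm capillaries are in that position, so predicting a collector-only phenotype risks understating it. In the ears of young mice, deleting Efnb2 in collectors leaves the unrecombined capillaries with disorganized buttons two weeks later, even without a challenge. Impaired flow is the probable, though untested, link. I would suspect something similar in your tissue, without counting on the same timing or extent.

Write down damaged collectors, plus possibly irregular, disrupted buttons in the capillaries that feed them. There are no good grounds for predicting orderly zippers. To settle it, locate capillaries by their blind ends, verify that they are reporter-negative, and measure button length, spacing and orientation against diaphragm capillaries from identically induced control littermates. Add an earlier harvest and a tracer test. If the effect comes through failed drainage, collector damage should appear first and clearance should be slow.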